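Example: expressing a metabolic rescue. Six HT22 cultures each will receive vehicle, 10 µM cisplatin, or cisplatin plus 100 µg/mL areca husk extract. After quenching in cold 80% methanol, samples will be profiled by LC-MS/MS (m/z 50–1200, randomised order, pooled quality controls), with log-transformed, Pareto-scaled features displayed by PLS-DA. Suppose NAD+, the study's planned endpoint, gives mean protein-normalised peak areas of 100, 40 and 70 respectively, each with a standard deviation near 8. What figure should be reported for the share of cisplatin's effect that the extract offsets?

Let's put the three means on the board. Cisplatin takes NAD+ from 100 to 40, a loss of 60, and the extract brings back 30 of those units. Now we imagine that the resulting fraction turns out wrong despite tidy quality controls, and ask where that could have happened.

One place is the measurement of individual samples. Pooled controls track instrument drift, but they cannot reveal a bias confined to the extract group, such as altered ionisation or polyphenols interfering with the protein assay. To create the whole rescue, that bias would have to turn 40 into 70, a 75% inflation. Most extract leaves with the medium, and polar NAD+ should separate from most polyphenols on the column. Any carryover would more likely suppress its signal or raise apparent protein, both of which lower the normalised value. We have little reason to expect a bias of that size and direction.

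The other place is the scale we calculate on. Using logged values would give log(70/40) divided by log(100/40), or about 61%, which describes the share of the log fold change. But the transformation and Pareto scaling serve the PLS-DA display. Our means are normalised peak areas for an endpoint chosen in advance, so we can use them directly.

We can then attach a precision. Each mean has a standard error of 8 divided by the square root of 6, or about 3.3. Allowing for the cisplatin mean appearing in both numerator and denominator, we get a standard error of roughly 7 percentage points on the fraction.

So we report (70 − 40)/(100 − 40), which is 50%, with a rough 95% confidence interval of 35 to 65%. We can write that the extract offset about half of the cisplatin-induced fall in protein-normalised NAD+, raising it from 40% to 70% of the vehicle level.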